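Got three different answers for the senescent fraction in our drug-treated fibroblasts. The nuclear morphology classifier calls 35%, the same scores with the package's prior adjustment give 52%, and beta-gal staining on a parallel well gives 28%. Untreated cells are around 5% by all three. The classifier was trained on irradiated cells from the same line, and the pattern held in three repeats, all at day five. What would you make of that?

I'd provisionally say about a third look senescent, and I'd trust the 52% least. The 35% and 28% are reasonably close for different markers in different wells. Three repeats show that the gaps are systematic, but neither they nor the untreated cells tell you which method is right after treatment.

There are three likely contributors, in this order:

- The prior adjustment is overcorrecting. These methods usually assume that each class looks as it did in training and only the proportions change. If the drug gives many cells moderately enlarged nuclei, their middling scores can inflate the estimate. Recalibrating on independently labelled, drug-treated cells is the fix.
- Beta-gal is lagging. Day five is early, and staining often develops over seven to ten days, so 28% could be an undercount.
- The classifier is counting other drug effects. Reversible G2 arrest or polyploidy can enlarge nuclei, so check scores against integrated DAPI intensity.

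Start by plotting the scores you already have for untreated, irradiated and drug-treated cells. Two peaks matching the controls would make the adjustment more credible, while a broad intermediate hump would undermine it. Also check that the package is using the correct training class proportions.

For the next run, fix one set at day five, wash the drug out of another, and fix that around day ten to twelve. Give both 10 µM EdU for the final 24 hours, and read morphology, EdU and beta-gal in the same cells, adding p21 or lamin B1 if you can. A fluorescent beta-gal substrate helps because X-gal precipitate can obscure nuclear fluorescence. Include untreated and irradiated controls, and keep everything subconfluent in full serum.

If high-scoring cells stay EdU negative and become beta-gal positive, the stain was lagging. If they resume cycling, morphology was overcalling. Track absolute counts, since dividing cells will dilute the arrested ones. If you need a figure now, report the classifier and beta-gal results separately as day-five marker frequencies.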